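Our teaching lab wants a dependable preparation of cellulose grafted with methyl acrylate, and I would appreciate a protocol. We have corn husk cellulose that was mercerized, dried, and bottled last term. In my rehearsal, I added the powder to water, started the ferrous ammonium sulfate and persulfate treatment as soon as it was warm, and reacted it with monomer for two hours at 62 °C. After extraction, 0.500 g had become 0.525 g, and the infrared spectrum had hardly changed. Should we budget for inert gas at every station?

Cellulose that has been dried does not necessarily keep the reactivity that mercerization gave it. Its pores probably close as water leaves, and a brief wetting does not restore access. Such fiber may gain only a few percent, while properly reswollen fiber can gain most of its own weight. Budget first for an extra day, because inert gas does nothing for swelling.

The day before class, set each 0.5 g portion stirring gently in 100 mL of water, and leave it for 24 hours at room temperature. This is the step that matters most. Measure the water carefully, since either too much or too little can sharply lower grafting.

On the day, put the whole suspension in a flask with a condenser inside a fume hood. Air is acceptable in this arrangement, but that tolerance may not carry over to open beakers, which also lose monomer. Bring it to 40 °C and add the iron salt and potassium persulfate in equal molar amounts, starting at a few millimolar and adjusting in rehearsal. Stir for 10–15 minutes. Add distilled methyl acrylate slowly to 0.24 mol/L, then maintain 55–65 °C for a full two hours.

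Between sessions, wash the product with water, extract it with acetone in a Soxhlet for 72 hours, and dry it. A further extraction should leave its mass unchanged. Students then subtract the starting dry mass from the final dry mass, divide by the starting dry mass, and multiply by 100. Have them look for growth near 1735 cm⁻¹ against the bottled fiber, whose hemicellulose may already absorb there.

These conditions have had little testing across fibers. Before term, rehearse with replicate soaked and unsoaked husk, and prolong the soak until it brings no further gain. Should yields still disappoint, examine temperature, persulfate, and timing before buying gas equipment.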